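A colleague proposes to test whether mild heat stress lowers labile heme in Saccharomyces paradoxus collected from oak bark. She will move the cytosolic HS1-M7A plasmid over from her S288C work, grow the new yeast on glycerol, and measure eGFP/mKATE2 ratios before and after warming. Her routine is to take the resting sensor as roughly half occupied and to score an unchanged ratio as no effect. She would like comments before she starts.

The plan depends on a starting occupancy that she has not measured. M7A sits at about 20-60% in S288C because that lineage has a defective HAP1 allele. In laboratory S. cerevisiae with functional Hap1, it is often under 10%, although it sometimes reaches 40%. If her sensor starts nearly empty, heat could lower heme and still be scored as having no effect. These patterns are known for exponential growth on synthetic glucose, and are not established for another species or for respiring cells. She therefore needs baselines from her own yeast on glycerol.

I recommend the following steps.

1. Establish the isolate's HAP1 genotype, and match it in any strains to be compared. Genotype alone will not select the sensor.
2. Express M7A and the high-affinity HS1 separately. Read both in unstressed cells, and again on another day, since baselines vary.
3. Prepare an empty reference for each. In S. cerevisiae, 14-16 hours of growth in 500 μM succinylacetone works. Respiration requires heme, so she should check that her cells grow and become depleted under this treatment.
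4. Prepare full references with 100 μg/ml digitonin, 1 mM ascorbate and 50 μM hemin for 30 minutes at 30 °C, then wash. Untreated HS1 is no substitute, because it may not be saturated.
5. Express each ratio R as occupancy, (R − R_empty)/(R_full − R_empty). Assay total heme separately, since low occupancy alone does not show deficiency.

If both sensors look empty, she should examine the calibration and total heme before going further. If M7A stands clear of both limits by more than replicate noise, she can keep it. If M7A is at its floor while HS1 is well loaded, M7A can still show increases, but HS1 is the first thing to try for a decrease. Its baseline does not prove that it will respond, so she should begin the heat experiment with HS1 once it has detected partial depletion at lower succinylacetone doses.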